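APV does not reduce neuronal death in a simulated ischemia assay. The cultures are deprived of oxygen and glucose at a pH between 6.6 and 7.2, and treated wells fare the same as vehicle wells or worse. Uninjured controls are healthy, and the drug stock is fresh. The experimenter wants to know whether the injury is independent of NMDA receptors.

Read the bottle's label first. DL-APV contains the L-isomer, which directly potentiates acid-sensing ASIC1a channels in this pH range. Repeat with 50 µM D-APV, equalizing pH to within 0.02 units after all additions. That swap may be insufficient, because receptor blockade can make glutamate accumulate during deprivation, and glutamate also promotes ASIC1a-dependent death. Assay the medium for glutamate, and cross vehicle and D-APV with ASIC1a knockout or 100 ng/mL psalmotoxin-1. Rescue seen only with ASIC1a disabled suggests hidden NMDA receptor involvement. Supporting evidence is limited, so let these controls decide.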